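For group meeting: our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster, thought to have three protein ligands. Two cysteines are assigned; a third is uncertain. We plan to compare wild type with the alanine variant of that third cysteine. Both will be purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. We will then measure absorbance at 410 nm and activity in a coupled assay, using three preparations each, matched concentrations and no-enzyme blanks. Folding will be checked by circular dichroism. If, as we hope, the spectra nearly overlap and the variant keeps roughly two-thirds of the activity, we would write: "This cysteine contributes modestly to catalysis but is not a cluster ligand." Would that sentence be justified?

Let's suppose we get exactly that result. Three preparations and matched concentrations would make it reasonably solid, the blanks cover background in the coupled assay, and circular dichroism would argue against gross misfolding. So would losing a real ligand have to look any different?

The band at 410 nm is broad sulfur-to-iron charge transfer. It tells us roughly how much iron-sulfur material is present, but little about who supplies the thiolates. And we're building the cluster with excess iron, sulfide and dithiothreitol. Alanine leaves a small cavity, so the two remaining cysteines might hold a cluster while dithiothreitol or sulfide fills the vacancy. The wild type is already thought to manage with one nonprotein ligand, and a sturdy thermophilic fold could well tolerate another. Desalting wouldn't settle it, because a bound ligand can travel with the protein.

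Does the activity help? A cluster rescued that way might still turn over, and two-thirds activity could mean slightly poorer chemistry or fewer intact clusters. Our preparation could thus be repairing the very defect we're looking for. A nonligand and a replaceable ligand could give the same spectra and rates, and we couldn't assign the lost third specifically to catalysis either.

We need to take away the likely substitute, then. I'd reconstitute both proteins without dithiothreitol, after prereducing them and removing the reductant, then repurify anaerobically and compare iron and sulfide per protein, along with activity in thiol-free buffer. Selective cluster loss in the variant would favor a ligand role. Retention would still leave sulfide or water as substitutes, so excluding ligation would take direct structural evidence.

So the sentence wouldn't be justified. Let's add that comparison and, if the hoped-for data arrive, write only: "This cysteine is not essential for activity after reconstitution in vitro; its role in cluster coordination remains unresolved."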